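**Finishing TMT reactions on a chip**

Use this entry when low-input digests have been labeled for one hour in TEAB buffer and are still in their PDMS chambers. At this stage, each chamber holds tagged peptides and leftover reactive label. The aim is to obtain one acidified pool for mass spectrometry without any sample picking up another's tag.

1. Confirm that the chambers can hold 2.7 times the labeling volume, because two additions follow.
2. Choose Tris as the quencher. The hydroxylamine used in tubes can, after formic acid is added, discolor PDMS channels and form bubbles that block flow. Tris prevents this even in TEAB, so leave buffer and pressure alone.
3. Rehearse on a blank chip, taking pictures throughout. This advice rests on observations from a single platform, and the mechanism is unproven.
4. Bring each reaction to 50 mM Tris from a 200 mM, pH 8 stock, so that its primary amine uses up the remaining label. The volume to add equals current volume × target concentration / (stock concentration − target concentration).
5. Shake for 60 minutes. A 15-minute incubation could end before the liquids have mixed.
6. In a spare reaction, add unlabeled peptide after quenching. If it gains tags, active label remains and you need more time or more Tris.
7. Acidify with an equal volume of 10% formic acid, giving 5%. Pool and clean up on C18 to remove salts.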